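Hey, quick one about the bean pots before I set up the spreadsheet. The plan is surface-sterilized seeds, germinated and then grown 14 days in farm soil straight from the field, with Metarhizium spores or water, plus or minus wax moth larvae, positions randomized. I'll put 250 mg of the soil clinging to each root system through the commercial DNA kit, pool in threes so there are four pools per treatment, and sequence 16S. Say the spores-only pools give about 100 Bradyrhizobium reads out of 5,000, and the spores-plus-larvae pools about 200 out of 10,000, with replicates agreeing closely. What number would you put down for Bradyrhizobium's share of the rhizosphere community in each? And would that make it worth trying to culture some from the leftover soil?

Bradyrhizobium catches my eye because it is a familiar contaminant of DNA kits and lab water. That matters when a sample has so little DNA that the reagents supply a good part of the template. Your 250 mg of rhizosphere soil should hold very roughly a hundred million bacteria or more, which swamps the traces in a kit. The genus is also common in farm soil, so this is a believable amount to find.

I'd put down 2% for both treatments, labelled as relative abundance of 16S reads. The jump from 100 to 200 reads just follows the doubled sequencing depth, so there is no sign that larvae changed its share. Enter each pool's percentage separately, giving four replicates per treatment.

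Yes, culturing is worth a try. Keep the leftover soil cool and moist, plate dilutions on yeast mannitol agar with cycloheximide to hold back fungi, and incubate at about 28°C for one to two weeks. Pick the small, late colonies, since faster growers will appear first, and identify them by sequencing.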